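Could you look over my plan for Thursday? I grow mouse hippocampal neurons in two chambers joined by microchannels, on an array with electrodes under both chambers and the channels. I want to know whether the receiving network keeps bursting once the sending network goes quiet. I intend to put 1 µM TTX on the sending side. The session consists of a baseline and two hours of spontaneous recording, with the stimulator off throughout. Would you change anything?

Go ahead with TTX. It causes trouble when you stimulate axons in the channels, because seepage can stop them conducting, and then you would block upstream synapses with CPP and CNQX instead. Your stimulator is off, so nothing you measure needs those axons to fire.

Record your baseline, add the TTX, and keep the receiving side's fluid about 2 mm higher to oppose drug entry. Discard the first 20 minutes after handling, then compare bursting with baseline and with a sham medium exchange. Confirm on the sending electrodes that firing has stopped.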